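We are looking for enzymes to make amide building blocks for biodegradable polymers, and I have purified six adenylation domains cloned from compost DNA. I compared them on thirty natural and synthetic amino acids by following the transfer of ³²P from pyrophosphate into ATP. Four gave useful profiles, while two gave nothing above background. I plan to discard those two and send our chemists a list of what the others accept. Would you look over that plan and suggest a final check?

A list sent today could write off two working catalysts. Your readout depends on the adenylate reacting back to ATP, so it cannot distinguish a dead protein from one whose adenylation is effectively irreversible. Evidence for that explanation is limited, but you can test for overlooked activity by trapping the forward product with hydroxylamine.

First, give just those two proteins all thirty compounds again. Each 300 µL reaction needs 75 mM Tris, 150 mM hydroxylamine, 15 mM MgCl₂, 10 mM ATP, 5 mM amino acid and 10 µM enzyme, with everything at pH 8. Alongside, run each compound without enzyme and each enzyme without amino acid. Leave the tubes at 30 °C for 16 hours.

Next morning, mix in an equal volume of 0.7 M HCl containing 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid. Spin out the precipitate and measure the iron-hydroxamate colour at 540 nm. Any compound that is already a hydroxamate will colour by itself and should go to mass spectrometry.

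Remove each compound's blank reading, then express its net signal as a percentage of that enzyme's highest. Take the leader as provisional if it stands well clear of the amino-acid-free tube. Tell your chemists that these are rankings within one enzyme and assay, and measure initial rates where candidates are close.

For the final check, use constructs that include each enzyme's own phosphopantetheinylated thiolation domain. Add magnesium and only about two equivalents each of amino acid and ATP, then measure intact mass. Every attached residue contributes its amino acid mass less 18.01 Da. With plentiful substrate, some domains add several, making a correct assignment look wrong. Compare with the native products if any are known.

Should both screens be negative, consider missing substrates, misfolding or badly placed boundaries, and try retaining any upstream condensation domain.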